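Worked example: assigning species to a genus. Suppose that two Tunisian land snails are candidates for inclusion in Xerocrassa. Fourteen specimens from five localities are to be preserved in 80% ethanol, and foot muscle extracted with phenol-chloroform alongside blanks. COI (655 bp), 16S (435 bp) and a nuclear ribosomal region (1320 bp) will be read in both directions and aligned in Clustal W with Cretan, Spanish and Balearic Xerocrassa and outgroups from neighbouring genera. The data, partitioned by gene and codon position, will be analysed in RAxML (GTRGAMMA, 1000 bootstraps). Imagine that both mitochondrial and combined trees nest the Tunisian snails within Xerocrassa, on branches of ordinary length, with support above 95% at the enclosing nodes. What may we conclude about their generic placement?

The Tunisian snails differ from your reference material in geography and laboratory handling as well as ancestry, so it is worth asking whether anything besides kinship could pull them into Xerocrassa. Contamination or a nuclear copy of a mitochondrial gene could mislead at one locus. However, contamination would have to recur across specimens and markers while sparing the blanks, and it would usually give sequences nearly identical to their source. Distinct sequences with intact COI reading frames would make either explanation remote.

Unequal rates or base composition need not cancel across a tree, and a bootstrap can strongly support a systematic error. Here the branches are of ordinary length, and the snails fall inside the genus, with neighbouring genera available as alternative placements. There is little reason to suspect long-branch attraction or misrooting.

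The two trees also share their mitochondrial data, so their agreement is not independent confirmation. Mitochondrial capture could give the snails another lineage's history, but overturning the assignment would require hybridization between genera in the ancestry of both species. That is much less likely than exchange between congeners. A tree from the nuclear region alone is an easy check, in which poor resolution would be unremarkable and only well-supported conflict would matter.

You may conclude that both species belong in Xerocrassa as represented by your reference taxa, and assign them accordingly. Their exact sister relationships, species limits and route into Tunisia are separate questions that would need denser sampling.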